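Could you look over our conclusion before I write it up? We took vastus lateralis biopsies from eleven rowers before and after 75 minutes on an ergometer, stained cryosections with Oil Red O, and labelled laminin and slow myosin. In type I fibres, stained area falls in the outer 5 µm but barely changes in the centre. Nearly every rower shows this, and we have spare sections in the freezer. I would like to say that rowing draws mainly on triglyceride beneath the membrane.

Data like these can arise even when lipid is used throughout the fibre. Oil Red O shows perhaps half the droplets that BODIPY 493/503 does, and shifts signal towards the edge, possibly because background hides droplets while membrane lipids take up dye. A central loss can therefore go unseen. Agreement among your rowers cannot exclude this, since they all share the stain.

Use your spare sections before making the claim. Mount each rower's pair on one slide, fix, label fibre type and laminin, and apply BODIPY for 20 minutes in darkness. Image within about a day at 488 nm excitation, recording the emission window. Starting with at least 13 fibres per type per biopsy, calculate 100 × stained area / region area for the periphery and centre at uniform thresholds. Try both 2 and 5 µm bands, and test the region-by-time interaction.

If both regions fall similarly, drop the claim. If the peripheral preference persists, it is better supported, although BODIPY's advantage rests on limited evidence and electron microscopy would strengthen your case.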